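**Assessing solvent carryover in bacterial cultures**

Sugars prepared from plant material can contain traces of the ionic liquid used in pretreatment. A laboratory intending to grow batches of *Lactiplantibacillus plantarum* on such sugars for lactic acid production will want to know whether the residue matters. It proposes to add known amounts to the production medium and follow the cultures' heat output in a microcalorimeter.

Most workers would first compare exponential growth rates. Production batches, however, continue well beyond that stage, and an unchanged start does not guarantee an unchanged finish. Late suppression after near-normal early growth is documented for uranyl in one *Lactococcus lactis* strain. Whether this solvent and organism share the pattern has to be tested.

Divide one inoculum among triplicate vehicle controls and triplicates at two doses covering the likely carryover. Measure until heat output has fallen close to baseline, and correct it with cell-free solvent blanks. Superimpose graphs of heat flow versus total heat evolved so far. Their initial slopes give early growth rates, while their later peaks show the remainder of the fermentation. Lag must be read from time plots.

When the graphs agree, or one constant scaling of heat flow makes them agree, initial rate and lag are adequate for that medium and those doses. When later peaks differ beyond replicate variability and beyond what the slopes imply, report each phase and base the carryover limit on the most sensitive one.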